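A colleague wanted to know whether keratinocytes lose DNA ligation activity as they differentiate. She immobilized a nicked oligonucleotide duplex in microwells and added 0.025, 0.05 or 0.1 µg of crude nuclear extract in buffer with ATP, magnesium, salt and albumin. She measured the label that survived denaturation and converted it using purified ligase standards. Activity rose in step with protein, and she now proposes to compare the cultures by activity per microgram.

Her comparison can go ahead. The concern with crude extract on a small amount of tethered DNA arises at heavier loads, such as those used for glycosylases. Above roughly 0.5 µg per well, apparent activity can fall, probably because other proteins coat the substrate, and competitor DNA is needed to restore it. She used at most 0.1 µg, a load at which ligation does not require competitor, and her proportional response agrees with that. She should calculate activity per microgram for each independent culture and compare the groups as proposed.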